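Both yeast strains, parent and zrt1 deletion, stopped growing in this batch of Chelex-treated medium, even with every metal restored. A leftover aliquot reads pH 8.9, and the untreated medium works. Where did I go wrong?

The likely slip was not readjusting the pH after Chelex treatment. Sodium-form resin makes medium alkaline, and pH 8.9 is enough to stop both strains and precipitate some of the restored metals.

Remake it, bringing the treated medium to your usual pH (typically 4 to 6) with trace-metal-grade HCl before adding metals, including magnesium and calcium. Then filter sterilize into metal-free plastic. Rinsing the resin thoroughly beforehand reduces the shift, but check every batch.

To confirm, acidify the leftover aliquot, supply fresh metals and inoculate the parent alongside untreated medium. If it still fails, restore potassium and vitamins, which the resin can also deplete, or switch to zinc-free yeast nitrogen base.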